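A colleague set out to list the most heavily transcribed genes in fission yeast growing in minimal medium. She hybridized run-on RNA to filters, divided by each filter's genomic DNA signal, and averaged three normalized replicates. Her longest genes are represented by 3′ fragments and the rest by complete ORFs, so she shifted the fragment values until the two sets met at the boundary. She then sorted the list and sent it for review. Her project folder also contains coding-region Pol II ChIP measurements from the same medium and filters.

Aligning the two probe sets is what most analysts would try first, since the step is easy to see. However, a constant shift leaves the slope within each set untouched. In budding yeast, run-on signal declines with ORF length much more than Pol II ChIP does, even after genomic DNA normalization. If these filters behave likewise, her list rewards genes for being short. ChIP has no run-on labeling step, so it can indicate how much of the decline to keep.

I recommend the following revision.

1. Return to the normalized averages from before the shift. Do not divide them by length.
2. Take log2 of the run-on and ChIP values, and convert each to z-scores over the genes they share. Record the run-on log2 mean and standard deviation (SD).
3. Separate the complete-ORF probes from the 3′ fragments.
4. In each set, fit a lowess curve of z-score against ORF length L for each assay. Begin with a 20% span and widen it if the fit is noisy.
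5. Define bias(L) as the run-on curve minus the ChIP curve. This captures the smooth excess as well as the step.
6. Compute corrected log2 rate = (run-on z − bias(L)) × SD + mean, then back-transform and sort again.

She should subtract only the fitted difference, because individual ChIP values also count inactive polymerases.

Support for this approach comes from one budding yeast platform, so she should measure her own fold error as 2^(bias × SD). If the curves already agree, she can skip the correction. Otherwise, the corrected trend should follow ChIP with no extra jump at the boundary. She should also compare Spearman correlations with H3K36me3 and independent Pol II occupancy before and after. The final list will still assume that ChIP's length trend is real and that elongation speed is uniform.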